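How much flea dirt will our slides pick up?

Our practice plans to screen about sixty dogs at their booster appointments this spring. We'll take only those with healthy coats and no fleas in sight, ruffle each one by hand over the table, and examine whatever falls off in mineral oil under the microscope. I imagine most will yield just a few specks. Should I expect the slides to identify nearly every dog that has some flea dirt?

Best answer: No. In brushings from dogs like these, wet blotting paper reads positive more often than microscopy, mainly when there is little dirt. If you divided each sample between the two, expect the slide to flag only about half of the dogs positive by either test, and the paper about nine in ten.

Reserve debris before any goes into oil, leaving out hair and bloody crusts. Scatter it on folded white blotting paper (37 × 100 mm), add three drops of sterile water, let it dry for ten minutes and look for reddish halos.

Extra positives aren't necessarily correct, since crusts can leave halos too. View the dry paper at ×40 first and mark crusts and dark red, round or comma-shaped particles. A halo from such a particle indicates flea dirt, one from a crust is false, and one elsewhere is inconclusive.

If the extra halos prove to be dirt, try half the debris each way and accept either positive, without assuming that this beats one test on the whole sample. Include the paper before recording any dog as negative.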